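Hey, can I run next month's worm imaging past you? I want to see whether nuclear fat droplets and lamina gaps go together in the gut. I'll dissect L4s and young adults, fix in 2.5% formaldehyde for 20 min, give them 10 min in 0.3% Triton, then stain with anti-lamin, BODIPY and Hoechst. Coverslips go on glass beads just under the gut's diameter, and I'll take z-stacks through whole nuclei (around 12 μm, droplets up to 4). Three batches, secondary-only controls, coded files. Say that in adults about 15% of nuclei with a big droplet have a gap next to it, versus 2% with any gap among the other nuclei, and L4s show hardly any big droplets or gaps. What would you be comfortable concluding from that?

I start from the fact that this sort of staining and mounting works best on thin cultured cells, where reagents get in easily and nothing bears the coverslip's weight. A dissected gut has lost the cuticle barrier and is only one cell layer thick, so access should be fine. It is much taller, though, and I wonder whether the coverslip could push a big droplet through the lamina.

To create your result, pressure would have to tear roughly one in eight droplet-bearing nuclei. But the tissue is already crosslinked when mounted, the beads take the load at just under its diameter, and a 12 μm nucleus sits within a considerably wider gut. I would expect slight flattening, well short of that damage. The L4s don't settle this, since they also lack big droplets, but the fixation and spacers make it unlikely.

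The imaging also assumes a fairly uniform refractive index, and fat bends light. Could a droplet dim the adjacent lamin enough to look like a hole? It would have to erase a bright rim locally, whereas I would mainly expect blurring or partial dimming behind the droplet. Whole-nucleus stacks let you distinguish that from a sharp break persisting across planes, so I doubt it explains the association. Your comparison is also conservative in one respect, since you count only adjacent gaps in the droplet group but any gap in the others.

I would be comfortable concluding that, in adult intestine, large nuclear droplets are associated with local lamina gaps, at roughly seven times the frequency in other nuclei, and that both features largely appear after L4. Most big droplets still have no adjacent gap at the moment of fixation. The result fits droplets damaging the lamina, but fixed images cannot tell which came first, or whether the envelope actually leaks. Those claims would need live imaging with a nuclear reporter or manipulation of the droplets. I would go ahead as planned.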